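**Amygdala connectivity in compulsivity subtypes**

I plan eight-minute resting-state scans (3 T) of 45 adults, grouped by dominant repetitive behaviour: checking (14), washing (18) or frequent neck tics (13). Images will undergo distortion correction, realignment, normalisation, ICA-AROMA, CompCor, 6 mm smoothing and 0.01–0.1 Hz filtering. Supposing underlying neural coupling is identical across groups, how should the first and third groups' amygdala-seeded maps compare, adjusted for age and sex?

The third group is defined by a behaviour that moves the head. People with frequent neck tics will probably tic during an eight-minute scan, so motion will differ systematically from that of the checking group. Even a few tenths of a millimetre can produce signal changes comparable to resting neural fluctuations, and the amygdala is particularly vulnerable because it lies near air–tissue boundaries.

Could the preprocessing remove enough of this? Realignment restores position, but leaves spin-history effects, and static distortion correction misses field changes as the head rotates. ICA-AROMA and CompCor will help substantially, but repeated jerks usually leave residual artefact, some within 0.01–0.1 Hz. Because that residue is concentrated in one group, averaging will not cancel it, and neither will adjusting for age and sex.

The maps are therefore likely to differ despite identical neural coupling. The tic group may show inflated correlations near the seed and weaker ones with distant regions such as medial prefrontal cortex. The exact pattern depends on the movements and denoising, and with 14 versus 13 participants, it may not survive statistical thresholding.

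Compare framewise displacement between groups, censor contaminated volumes, and scan for longer so that enough data remain. Then check whether differences persist with motion adjustment or matching. If the groups barely overlap in motion, this design cannot separate a subtype difference from a movement artefact.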